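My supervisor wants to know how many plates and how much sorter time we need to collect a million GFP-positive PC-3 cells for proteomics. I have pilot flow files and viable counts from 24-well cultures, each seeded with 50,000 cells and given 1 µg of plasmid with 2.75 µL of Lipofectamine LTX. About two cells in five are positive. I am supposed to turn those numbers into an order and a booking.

The positive fraction in PC-3 can rise when the plasmid dose falls, probably because excess DNA sets off defenses that curb expression. Scaling directly from this pilot could therefore commit us to needless plates and sorting. A tenth of the DNA might raise the fraction by half or more, though the evidence is too narrow to assume that for our construct.

Before booking, I'll test 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate, always with 2.75 µL of LTX and never with carrier, which could undo the benefit. At 24 and 48 hours, I'll calculate yield per well as viable cells multiplied by positive fraction. I want the lowest dose on the yield plateau that is bright enough to gate.

Wells needed then equal 1,000,000 divided by the product of yield per well and expected sort recovery. Sorter time is the total number of cells divided by the event rate, plus setup.

I'll also check IFNL1 against lipid alone. Less DNA should reduce it, but many antiviral genes stay induced, which matters for interpreting our proteome.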